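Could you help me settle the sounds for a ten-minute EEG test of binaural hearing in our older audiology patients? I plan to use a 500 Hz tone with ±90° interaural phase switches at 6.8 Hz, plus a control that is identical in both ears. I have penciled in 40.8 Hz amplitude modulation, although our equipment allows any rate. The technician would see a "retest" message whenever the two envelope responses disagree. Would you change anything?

I would change the modulation to 81.6 Hz. At 40.8 Hz, your switching tone produces a larger measured envelope response on average than the control, so good recordings could prompt retests. At 81.6 Hz there is no detectable gap, and agreement is a practical check.

Try it first with your clinic's electrodes to verify that both envelope responses clear the noise comfortably within ten minutes. Have the software check background noise and rejected epochs before requesting a retest. Then build the test around 81.6 Hz modulation, with the switches left at 6.8 Hz.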